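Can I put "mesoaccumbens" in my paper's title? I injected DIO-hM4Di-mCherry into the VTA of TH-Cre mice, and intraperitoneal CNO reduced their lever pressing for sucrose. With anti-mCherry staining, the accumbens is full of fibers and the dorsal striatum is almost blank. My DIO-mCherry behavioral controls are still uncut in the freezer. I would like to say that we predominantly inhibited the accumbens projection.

Your mCherry is fused to the receptor, so the blank dorsal striatum tells you only that little receptor is detectable there. Axons can carry too little to see, even with antibodies, and still lose output when systemic CNO inhibits their cell bodies. Even "predominantly" is unsupported so far.

Cut those controls, because their unfused mCherry fills axons. Check that serotype, promoter, titer, volume, coordinates and expression time were comparable. Confirm that similar midbrain cells were labeled, looking especially for spread into the substantia nigra. Then stain and image matched striatal sections from both groups identically.

If free mCherry extends dorsally, report that territory as potentially affected. If the maps agree, you can claim preferential accumbens targeting. Evidence for this mismatch is qualitative and offers no correction factor, so your own comparison matters.

To attribute the pressing to accumbens-projecting neurons, repeat the test with retrograde Cre-dependent Flp in the accumbens and Flp-dependent hM4Di in the VTA, remembering that their collaterals remain exposed. For now, put "VTA TH-expressing neurons" in the title.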